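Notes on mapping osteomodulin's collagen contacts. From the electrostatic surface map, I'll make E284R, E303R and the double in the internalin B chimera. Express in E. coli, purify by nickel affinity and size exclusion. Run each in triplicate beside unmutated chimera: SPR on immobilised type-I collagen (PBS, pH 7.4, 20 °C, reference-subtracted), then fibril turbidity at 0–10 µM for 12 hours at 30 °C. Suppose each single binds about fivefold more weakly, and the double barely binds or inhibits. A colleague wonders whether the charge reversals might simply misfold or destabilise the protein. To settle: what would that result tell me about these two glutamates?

Charge-reversal mapping works best on stable, soluble proteins whose targeted side chains face the solvent and do little to hold the fold together. Your chimera fits that description well. A leucine-rich repeat is held together by its buried leucines and asparagine ladder, the internalin B segment caps it, and you chose these glutamates from the surface. Arginine is usually well tolerated at such positions.

For your colleague's explanation to account for a fivefold loss, roughly 80% of each single mutant would have to be inactive, or both would need a substantially distorted binding face. Surface substitutions typically cost around 1 kcal/mol or less, which should leave a stable domain overwhelmingly folded at 20–30 °C. Serious misfolding would also tend to show up as poor yield or altered elution on size exclusion. Circular dichroism and a melt would document this cheaply, but I would expect them to look normal.

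The other consideration is that arginine introduces repulsion as well as removing an attraction, so it can overstate the glutamate's own contribution. Fivefold corresponds to about 0.9 kcal/mol, and two additive changes would give roughly 25-fold weaker binding. That readily explains a nearly inactive double without any structural damage.

Provided the mutants elute like the parent, I would conclude that E284 and E303 both contribute to an acidic collagen-binding surface, and that binding there underlies inhibition of fibril formation. They most likely interact with basic residues on collagen, although these data would not identify particular salt bridges.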